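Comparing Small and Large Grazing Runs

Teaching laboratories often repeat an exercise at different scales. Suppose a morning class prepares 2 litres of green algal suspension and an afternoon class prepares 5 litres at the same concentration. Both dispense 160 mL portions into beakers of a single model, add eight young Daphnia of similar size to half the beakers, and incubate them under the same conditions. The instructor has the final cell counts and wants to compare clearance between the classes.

Scaling up needs care when it changes the ratio of water depth to diameter around the animals. Deeper, narrower water reduces swimming speed and clearance, even with unchanged oxygen and control counts. Here, only the stock batch grew. Every animal fed in 160 mL in the same model of beaker, so the ratio was identical.

Use the ordinary calculation, V × ln(Cc/Cg)/(Nt), where V is 160 mL, N is eight, t is duration, and Cc and Cg are each class's final control and grazed densities. Then compare the classes, treating beakers as replicates.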